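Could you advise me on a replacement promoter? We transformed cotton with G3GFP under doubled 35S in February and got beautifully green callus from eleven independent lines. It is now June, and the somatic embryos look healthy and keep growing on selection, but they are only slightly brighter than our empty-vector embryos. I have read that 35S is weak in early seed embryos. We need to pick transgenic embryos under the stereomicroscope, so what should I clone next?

Swapping in a ubiquitin promoter is the natural first move, but it could cost you months and leave the likely cause in place. Doubled 35S can drive strong fluorescence in four-month somatic embryos, whatever it does in early zygotic ones. G3GFP, however, tends to go pale as cotton differentiates, for reasons nobody has established.

Change the protein first. Put sfGFP or Clover into your existing vector, keep the promoter, and transform it alongside G3GFP and the empty vector. Follow several lines of each from callus through stage-matched embryos to plantlets, without altering the camera settings. Subtract the empty-vector background and express G3GFP brightness as a fraction of the new reporter's. If that fraction shrinks in embryos across lines, the variant is the likely culprit. If both dim, then look into the promoter or tissue. The evidence comes from a single cultivar, so this comparison is worth making in yours.

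Meanwhile, keep your eleven lines. Run PCR and a western blot before calling any of them untransformed or silenced.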